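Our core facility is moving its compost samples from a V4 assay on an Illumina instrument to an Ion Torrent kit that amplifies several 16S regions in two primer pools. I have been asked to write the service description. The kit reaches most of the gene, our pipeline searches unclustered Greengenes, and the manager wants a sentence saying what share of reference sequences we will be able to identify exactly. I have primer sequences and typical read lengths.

These data arise as separate short reads from each primer pair, with unread gaps between the regions. Two references that differ only in those gaps produce identical data on any instrument. Because unclustered Greengenes holds so many close relatives, I cannot turn "most of the gene" into "most sequences".

My working expectation is about two in five for six regions spanning 80% of the gene, up from one in five with V4. That assumes perfect reads and rests on one panel, so our kit needs its own count.

I will deduplicate the database, record my rule for ambiguous bases, and simulate both pools, tolerating about two mismatches per primer. After removing primers and trimming to our read lengths, I will give each entry a signature listing its sequence, or its failure to amplify, in every region. The share of entries that amplify and have an unshared signature is the number we can advertise as an upper limit.

I will also explain that the remainder are reported as groups, which often suffice for naming a genus.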